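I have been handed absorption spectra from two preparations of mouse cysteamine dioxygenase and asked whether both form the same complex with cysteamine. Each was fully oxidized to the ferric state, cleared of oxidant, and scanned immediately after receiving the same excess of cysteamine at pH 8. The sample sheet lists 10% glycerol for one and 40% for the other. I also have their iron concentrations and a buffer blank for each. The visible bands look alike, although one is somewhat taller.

A hasty report would mistake the taller band for a different complex, when that cuvette may just hold more iron-loaded protein. I need to put the spectra on a common scale.

Do I also need new samples with equal glycerol? I would if I were comparing turnover or substrate binding by the ferrous enzyme. There, concentrated glycerol seems to move cysteamine from thiolate-only binding to binding through both thiolate and amine, and 55% raises catalytic efficiency around sevenfold. A gap between 10 and 40% could then pass for a difference between preparations.

But these samples are ferric, and the ferric cysteamine complex does not show that response. I have no reason to remake them or apply a correction.

I will do the ordinary analysis, subtracting each sample's own blank, dividing by iron concentration and path length, and overlaying the curves. If band positions, shapes and scaled intensities agree within measurement error, I will report that the spectra are consistent with the same ferric complex. That answers the question I was given, and I will make no claim about catalytic rates.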